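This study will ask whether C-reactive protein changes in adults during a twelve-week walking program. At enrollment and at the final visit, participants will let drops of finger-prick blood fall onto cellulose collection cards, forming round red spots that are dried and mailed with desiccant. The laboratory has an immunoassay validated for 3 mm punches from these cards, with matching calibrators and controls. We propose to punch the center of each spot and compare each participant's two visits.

Central punches will be used as proposed. A different cutting scheme is needed when whole blood travels along a glass-fiber strip and separates, because the plasma immediately beyond the red cells gives unusually high protein recovery. Our samples are ordinary whole-blood spots on cellulose. Cells and plasma dry together, leaving no separate plasma zone and no adjoining band to remove. Distances devised for separation strips have no application here, and the validated procedure stands.

1. Staff will inspect cards on arrival and reject spots that are smeared, layered, too small or incompletely soaked through. Accepted cards will be stored under the conditions specified for the assay.

2. One 3 mm punch will be taken from the center of each of two acceptable spots per visit. Calibrators and controls will be punched in the same way, so that they represent comparable amounts of blood.

3. Punches will be eluted and assayed according to the established protocol. Both visits from a participant will share a plate, which keeps plate differences out of the estimated change.

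4. Concentrations will be read from the dried-blood calibration curve. Runs must meet the assay's control limits, and duplicates that exceed its precision limit will be repeated. No rescaling to total protein will be added, since it is not part of the validated assay and would largely reflect hemoglobin in these extracts.

5. For each participant, we will calculate change = ln(final concentration) − ln(enrollment concentration). The mean change and its 95% confidence limits will be exponentiated to give a geometric mean ratio. Values below the quantification limit will be counted, and their influence examined in a sensitivity analysis.

Results will be labeled as dried-blood measurements. The usual limitations of such spots, including effects of hematocrit and spot size, will be handled within the assay's existing acceptance ranges.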